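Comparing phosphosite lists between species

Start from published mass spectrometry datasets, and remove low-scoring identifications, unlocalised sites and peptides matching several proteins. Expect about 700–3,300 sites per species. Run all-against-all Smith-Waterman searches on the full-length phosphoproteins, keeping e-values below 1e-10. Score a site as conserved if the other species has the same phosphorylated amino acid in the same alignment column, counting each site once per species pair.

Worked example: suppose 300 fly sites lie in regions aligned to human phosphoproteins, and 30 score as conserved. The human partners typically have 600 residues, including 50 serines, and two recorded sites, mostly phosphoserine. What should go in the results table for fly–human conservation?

Let's first work out what coincidence would give us. A human partner has two recorded sites among about 50 serines, so a fly phosphoserine aligned to a human serine has roughly a 4% chance of hitting one. If all 300 fly sites faced a serine, we would expect 12 matches. If roughly half do, we expect six. We have 30, so chance contributes but falls well short.

Could sample handling push both species towards the same positions? Trypsin cuts homologues in similar places, titanium dioxide and metal affinity resins favour certain peptide compositions, and desalting loses very hydrophilic peptides. Each narrows the set of visible serines and could raise our background. But to get 30 matches with half the residues conserved, both datasets would have to be confined to the same ten or so serines out of 50. That is a severe restriction for divergent proteins, so a modest rise in background is more plausible.

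Those same losses, along with phosphatase activity during lysis and differing growth conditions, also make us miss real sites. With lists of only 700–3,300 sites, an unmatched fly site may well be phosphorylated in humans, so we can't call the other 270 lost in evolution.

We should enter 30 conserved sites out of 300 alignable fly sites, or 10%, labelled as observed conservation in these datasets. Beside it goes the chance expectation, roughly 6–12 sites or 2–4%, which we can refine by shuffling sites among like residues within each aligned region. The excess of roughly 2.5- to fivefold supports real fly–human conservation.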